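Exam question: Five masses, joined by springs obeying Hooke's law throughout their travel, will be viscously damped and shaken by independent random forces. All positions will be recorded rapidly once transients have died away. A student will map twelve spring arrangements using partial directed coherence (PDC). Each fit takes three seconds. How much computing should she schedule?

Model answer: Nonstationarity is the obvious concern, but recording begins after the motion has settled. PDC also dictates a model's structure, and a wrong structure distorts the fitted values. Forbidding a polymer film to slip, when it really does, makes its fitted viscosity too low.

For PDC, the corresponding danger needs a nonlinear coupling, which the model probably imitates through other channels. Widespread false links can then survive surrogates. Findings differ between labs, so potentially nonlinear systems merit checking with an information-based measure, although that can fail on band-limited coupling.

Hookean springs and viscous damping, however, give linear equations, and the forcing is stochastic. These conditions suit PDC, so she can proceed normally. She should choose the model order by the Bayesian information criterion and fit each recording plus 100 phase-randomised surrogates. That makes 1,212 fits, or about an hour.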